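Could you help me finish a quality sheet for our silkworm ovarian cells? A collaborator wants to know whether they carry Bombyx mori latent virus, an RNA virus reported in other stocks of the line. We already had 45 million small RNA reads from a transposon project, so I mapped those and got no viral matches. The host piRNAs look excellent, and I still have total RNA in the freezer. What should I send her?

For now, tell her that no viral small RNAs were found and that infection status is undetermined. Then use the frozen RNA to test for the virus itself.

Your mapping depends on the cells turning viral RNA into small RNAs. In mosquito cultures, a densovirus can persist without leaving any, even though another infected stock of that line makes them abundantly. That evidence is narrow and gives no miss rate for silkworm cells, but excellent host piRNAs cannot show that this virus would have appeared. You can check as follows.

1. Make random-primed cDNA from DNase-treated total RNA, with a parallel reaction lacking reverse transcriptase to reveal any DNA-derived signal.
2. Amplify two separate viral regions and a silkworm ribosomal protein transcript. Include a known positive sample and a water blank.
3. If both viral products appear only after reverse transcription, confirm their identity and report the stock as positive, whatever the library showed.
4. If neither appears and the controls work, report "virus not detected." Resolve any disagreement between amplicons before signing the sheet.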